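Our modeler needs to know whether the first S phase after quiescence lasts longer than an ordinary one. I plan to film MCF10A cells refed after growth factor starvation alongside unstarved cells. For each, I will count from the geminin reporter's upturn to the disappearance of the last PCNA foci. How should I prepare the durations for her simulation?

Verify your starting point first. After starvation, median EdU in MCF10A becomes detectable about an hour after the upturn, a gap that cycling cells largely lack. Whether that hour is waiting or slow synthesis is unresolved, yet your durations would count it all as replication.

End parallel movies of both cultures during S-phase entry with a 15-minute, 10 μM EdU pulse. Fix, stain, match cells to traces and compare when median EdU clears background relative to the upturn. Unless it does so at the upturn in both, give her the durations as time from APC/C-Cdh1 inactivation to the end of replication.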